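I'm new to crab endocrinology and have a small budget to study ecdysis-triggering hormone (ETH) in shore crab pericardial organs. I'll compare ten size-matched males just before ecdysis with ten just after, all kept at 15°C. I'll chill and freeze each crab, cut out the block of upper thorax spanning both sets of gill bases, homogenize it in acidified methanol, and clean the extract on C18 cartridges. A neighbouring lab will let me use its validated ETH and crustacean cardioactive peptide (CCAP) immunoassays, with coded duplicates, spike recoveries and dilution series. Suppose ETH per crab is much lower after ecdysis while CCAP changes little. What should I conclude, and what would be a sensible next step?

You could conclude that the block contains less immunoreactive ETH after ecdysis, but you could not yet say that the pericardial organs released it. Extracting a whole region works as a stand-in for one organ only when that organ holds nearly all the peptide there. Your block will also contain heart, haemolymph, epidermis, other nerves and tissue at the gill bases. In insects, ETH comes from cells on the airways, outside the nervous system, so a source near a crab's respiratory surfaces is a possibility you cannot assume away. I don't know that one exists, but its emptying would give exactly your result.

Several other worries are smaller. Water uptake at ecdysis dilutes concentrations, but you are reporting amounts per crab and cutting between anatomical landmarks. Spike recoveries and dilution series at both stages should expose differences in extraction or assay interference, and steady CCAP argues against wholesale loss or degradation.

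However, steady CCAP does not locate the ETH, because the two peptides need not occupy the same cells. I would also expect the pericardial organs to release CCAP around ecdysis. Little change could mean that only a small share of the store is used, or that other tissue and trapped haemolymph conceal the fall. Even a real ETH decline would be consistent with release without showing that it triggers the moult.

Which of these uncertainties affects the finding itself? A fall in content would mislead if hormone-bearing tissue were collected at one stage and left behind at the other. Your block takes the organs together with their surroundings both times, so the result does not depend on finding or lifting out delicate nerves. Isolating them would give up that protection, and any difference in recovery between hard and soft crabs could look like depletion.

I would therefore keep your method and conclude that stored ETH in the region containing the pericardial organs falls across ecdysis, consistent with release. That wording leaves room for another source within the block.

The useful next question is whether the missing hormone enters the circulation, since breakdown in place would also lower the store. Spend the remaining money on haemolymph samples taken before, during and shortly after shedding, using the same assay with spike recoveries in haemolymph. Sample closely during shedding, because a pulse could be brief. A rise then would support release.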